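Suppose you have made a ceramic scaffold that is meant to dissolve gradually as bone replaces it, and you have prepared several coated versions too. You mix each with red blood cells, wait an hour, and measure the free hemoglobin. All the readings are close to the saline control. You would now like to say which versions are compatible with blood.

Your scaffold's chemistry carries on after the timer rings. A day later, these apparently identical materials may range from almost harmless to strongly hemolytic. So prepare two equally loaded sets in triplicate, stopping one at an hour and the other at 24 hours. Give each set its own blanks, saline tubes and water-lysed tubes, because cells weaken overnight anyway. After blank subtraction, express lysis on a scale where that set's saline is zero and its water is 100%. Show both readings, and let the later one decide whether a coating helps.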